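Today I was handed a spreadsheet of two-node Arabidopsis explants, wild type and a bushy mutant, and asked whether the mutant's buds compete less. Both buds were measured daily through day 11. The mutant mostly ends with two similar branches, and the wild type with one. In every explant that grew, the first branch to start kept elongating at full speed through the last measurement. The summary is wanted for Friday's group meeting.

Final lengths don't record the order of growth, so an even pair can conceal strong competition when the leader stops and the suppressed bud catches up. Here the leaders never slowed. The mutant's second branches therefore grew alongside a vigorous neighbor, and I can take the endpoint at face value.

I'll calculate the usual day 11 relative growth index, longer length over combined length, for active explants, give the percentage active, and compare genotypes. A lower value in the mutant will support weaker competition.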